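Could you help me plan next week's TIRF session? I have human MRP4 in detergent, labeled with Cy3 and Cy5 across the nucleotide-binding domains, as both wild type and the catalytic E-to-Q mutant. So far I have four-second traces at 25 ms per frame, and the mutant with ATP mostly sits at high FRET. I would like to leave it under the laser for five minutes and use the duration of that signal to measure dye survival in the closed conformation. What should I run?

A high-FRET stretch begins when the domains close and ends when either a dye bleaches or the domains separate. In four seconds, even a cycling transporter can look locked. Your mutant can still open by reversing closure without hydrolysis. Bovine MRP1 stays closed for roughly 30 seconds with or without this mutation, although mutant TmrAB holds for tens of minutes. If yours behaves like MRP1, a 100-second dye lifetime would appear about four times shorter. Neither a closed structure nor a tall peak excludes this, since both reflect abundance.

I would proceed as follows.

1. Run three samples: mutant, wild type plus 1 mM orthovanadate, and untreated wild type. This comparison matters most. Vanadate requires hydrolysis and leaves some transporters largely open, so it also needs testing.
2. Give each 5 mM Mg-ATP and saturating substrate, including during imaging. I am borrowing these conditions from MRP1.
3. Preincubate for 10 to 20 minutes. That interval is untested, so check fresh fields until the high-FRET fraction stops rising.
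4. Switch to 300 ms frames and lower the power until traces outlast untreated closures. You may miss brief openings, and verifying five minutes will take still less exposure.
5. Count and report molecules that never close in long recordings, then leave them out of the kinetics. They may be a large minority.
6. Measure closed occupancy and mean high-FRET dwell for each sample. Treat reversible drops as openings, estimate k_bleach from irreversible loss, and calculate 1/τ_closed = 1/τ_observed − k_bleach.
7. Use a trap only if it yields enough closed molecules and clearly outlasts untreated protein. For half to remain closed over five minutes, you need τ_closed above roughly 430 seconds.

If both fall short, you can still get your answer. Divide the number of bleaching events during closed segments by the total observed closed time, treating openings as censored observations. The reciprocal is your closed-state dye lifetime at that illumination.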